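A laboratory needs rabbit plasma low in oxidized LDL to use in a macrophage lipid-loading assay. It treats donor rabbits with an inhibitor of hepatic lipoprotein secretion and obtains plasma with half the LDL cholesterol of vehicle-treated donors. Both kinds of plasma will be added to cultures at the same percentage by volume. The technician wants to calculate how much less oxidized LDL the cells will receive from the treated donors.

Let N be the number of LDL particles per mL and q the average oxidized lipid per particle. A volume V delivers V × N × q. Because both cultures receive the same volume, their dose ratio is:

R = (N treated / N vehicle) × (q treated / q vehicle).

Cholesterol approximates the first term. Concluding that R = 0.5 silently assumes that q stayed constant, yet blocking secretion does not stop oxidation. If q doubles, R = 0.5 × 2 = 1. Wild-type mice briefly given the secretion blocker 4APP can come close to this, though the evidence is limited and may not extend to rabbits.

The technician must therefore measure N × q. Assaying equal volumes of plasma, preserved with EDTA and antioxidants, with the oxidized-phospholipid antibody E06 estimates it directly. Dividing that signal by apoB cancels N and leaves only q. As a check, relative hydroperoxides per mg of isolated LDL protein can be multiplied by relative LDL concentration.

The plasma qualifies only when R lies below 1 by more than assay and donor variation. Failing that, q must be lowered too, by reducing oxidation in the donors.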